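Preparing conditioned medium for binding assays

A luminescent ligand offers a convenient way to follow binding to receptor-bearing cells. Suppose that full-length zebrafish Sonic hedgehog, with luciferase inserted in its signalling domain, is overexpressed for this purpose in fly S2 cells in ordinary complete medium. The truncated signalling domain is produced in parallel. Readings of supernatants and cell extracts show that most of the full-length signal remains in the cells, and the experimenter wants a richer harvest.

Before blaming the membrane anchor, feed the cells cholesterol. Hedgehog consumes it during self-cleavage, insects synthesize none, and serum may not meet the demand. Driving expression harder may simply strand more precursor in the endoplasmic reticulum. Add 4 µL of a 250× water-dispersible concentrate per mL to both cultures, starting about five days before induction and renewing it at every medium change. Relieving a shortage increases cleavage and full-length secretion without raising secretion of the truncated form. The evidence concerns fly Hedgehog fusions, so confirm improved cleavage of the fish protein by blotting.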